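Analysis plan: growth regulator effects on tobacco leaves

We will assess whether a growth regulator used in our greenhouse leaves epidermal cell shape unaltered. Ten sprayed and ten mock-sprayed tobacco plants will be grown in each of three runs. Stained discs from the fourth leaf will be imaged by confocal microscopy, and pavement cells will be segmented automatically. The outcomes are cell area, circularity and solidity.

The conventional analysis would compare automated measurements between treatments, but it would omit any cells the software failed to recognize. If these are mainly large and highly lobed, a spray that increases lobing could appear inert. Support for this concern is limited to Arabidopsis, so we will assess it in our own material.

An analyst unaware of treatment will place a diagonal on each image and outline every complete, in-focus cell that meets it, targeting 100 cells per treatment per run. Circularity will be calculated as 4π × area / perimeter², and solidity as area / convex hull area.

Overlays will provide counts of missed and split cells by treatment. We will compare the methods' large-area and low-circularity tails. Since diagonals oversample large cells, we will also contrast detected and undetected cells within the manual sample.

Treatment effects will be estimated from both datasets, with the plant as the unit of replication. Manual estimates will become primary if detection is shape-dependent or the estimates diverge. We will declare lobing unaffected only if the manual confidence interval lies within a margin of biological importance fixed beforehand.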